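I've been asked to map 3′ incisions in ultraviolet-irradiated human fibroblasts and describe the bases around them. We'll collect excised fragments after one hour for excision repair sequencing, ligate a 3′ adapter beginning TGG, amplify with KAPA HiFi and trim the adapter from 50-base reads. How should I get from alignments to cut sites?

I'll be measuring copies and treating their ends as the originals' ends. Yet an enzyme that acts somewhere unintended makes new molecules, and these can pass for biology. PCR across the plant bZIP60 splice site does this: wholly unspliced template gives a little spliced-size product, probably because of hairpins.

Where could my copying go astray? Some fragments will miss 3′ ligation. KAPA HiFi can amplify them anyway, probably because the primer settles on an internal TGG. Trimming then removes those bases as adapter. The read aligns perfectly, but I'd place the cut three or more nucleotides too near the lesion, and credit the nuclease with a taste for the TGG just beyond it.

So I'll fetch the three reference bases past every 3′ end, respecting strand, and compare TGG frequency with chance at each read length. I expect any excess mainly at 20–24 nucleotides. If it's there, I'll discard TGG-followed reads of every length, and exclude matching background sites, before counting incisions.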